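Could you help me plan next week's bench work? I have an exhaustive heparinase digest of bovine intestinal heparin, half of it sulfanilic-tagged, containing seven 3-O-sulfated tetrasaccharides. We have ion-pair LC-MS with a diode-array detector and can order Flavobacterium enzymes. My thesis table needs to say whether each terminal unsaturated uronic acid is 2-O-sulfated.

Most people would add Δ4,5-glycuronidase and score the survivors as 2-O-sulfated. That would inflate your count, because many such tetrasaccharides with a free 2-OH also survive. Your material is especially awkward, since it is low in the neighboring 6-O-sulfate that this enzyme favors.

Order Δ4,5 2-O-sulfatase instead. On Monday, dilute 100 µL of tagged digest fourfold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits, and leave it for 24 hours at room temperature. Set up an untreated aliquot and, if possible, a known 2-O-sulfated tetrasaccharide with enzyme.

On Tuesday, overlay the 265 nm traces. Score a positive when a peak falls and a species 79.96 Da lighter rises at a different retention time, possibly within an existing peak. Unchanged peaks probably lack the sulfate.

On Wednesday, record spectra of the untagged half alongside known compounds of both kinds. Terminal 2-O-sulfation puts the maximum near 232 nm about 2 nm lower. Enter an assignment in your table where spectrum and sulfatase agree, and label the others tentative.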